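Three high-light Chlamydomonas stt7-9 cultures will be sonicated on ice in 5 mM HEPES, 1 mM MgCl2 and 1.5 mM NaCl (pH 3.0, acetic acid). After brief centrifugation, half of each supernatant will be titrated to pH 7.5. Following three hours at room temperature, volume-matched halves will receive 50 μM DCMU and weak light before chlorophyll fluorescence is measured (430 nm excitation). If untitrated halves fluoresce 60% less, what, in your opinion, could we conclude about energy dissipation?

Your signal depends on how much 430 nm light is absorbed and what fraction is re-emitted. Reading a drop as dissipation assumes that both halves still contain the same pigments, and matching volumes doesn't ensure that. DCMU removes differences in photochemical quenching, but does nothing to preserve the pigments.

At pH 3, chlorophyll loses its magnesium and becomes pheophytin, particularly once acid has unfolded the proteins shielding it. The main blue band of chlorophyll a then moves from about 430–440 nm to about 410 nm, so your excitation is absorbed much less well, and the product is also a somewhat weaker emitter. One half sees acid only during preparation, largely in the cold, while the other sits in it for three more hours at room temperature. A 60% loss would require much of the chlorophyll to convert, but that is likely under these conditions, and 1 mM MgCl2 won't prevent it. You could get this result with no regulated dissipation at all.

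Acid will also denature and aggregate the membrane proteins, which can lower the signal through settling, scattering and nonspecific quenching. That could add substantially to the loss, since pH 3 is far below the roughly 5.5 needed to activate LHCSR3.

I therefore wouldn't conclude anything about photoprotective dissipation from this drop. The likeliest explanation is pheophytin formation with protein damage. Expect the acid half to turn olive-brown, gain absorption near 410, 505 and 535 nm, and stay dim when neutralised. To test dissipation, prepare the extract at pH 7.5, lower a portion to about 5.5 with MES for a few minutes, and check that fluorescence recovers on returning to 7.5 with the absorption spectrum unchanged. A reversible shortening of the fluorescence lifetime, reduced in an LHCSR-deficient control, would then be good evidence.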